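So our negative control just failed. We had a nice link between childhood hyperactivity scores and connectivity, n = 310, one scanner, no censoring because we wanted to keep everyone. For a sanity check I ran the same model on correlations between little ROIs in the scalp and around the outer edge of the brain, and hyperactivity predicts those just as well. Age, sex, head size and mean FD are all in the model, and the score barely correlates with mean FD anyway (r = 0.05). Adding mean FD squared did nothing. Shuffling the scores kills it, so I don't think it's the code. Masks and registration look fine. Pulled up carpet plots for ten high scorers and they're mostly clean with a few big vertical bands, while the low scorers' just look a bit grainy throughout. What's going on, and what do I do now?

My best bet is occasional large head movements in your high scorers. Mean FD can be identical for someone who jiggles constantly and someone who lies still but lurches a few times, which matches your carpets. Those few frames can dominate correlations in brain and scalp alike, and no function of mean FD will capture that. Treat the finding as unsupported for now.

Deep breaths or sighs come second. They also produce bands, but these are usually slower and strongest in grey matter, so they explain the scalp less well.

1. Align FD and DVARS with the carpets. Abrupt bands coinciding with FD spikes suggest movement, while darkening over the next 10 to 30 seconds suggests breathing. Across all 310, relate hyperactivity to maximum FD and the number of jumps above 0.5 mm.

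2. Adjust for the pattern of motion, which keeps everyone. From each FD trace, take the mean, median, SD, skewness, log maximum, gamma shape and log scale, frequency balance and Hurst index (persistence). Average across runs, standardise, run PCA and covary about five components in both models. Add more until the features no longer predict residual connectivity (partial least squares with permutations). Frequency and Hurst features are noisy in short scans.

3. Censor frames with FD above 0.3 mm or standardised DVARS above 1.5, plus one before and two after. Handle censoring within nuisance regression and filtering so spikes don't spread. With a short TR, filter respiration out of the motion estimates first. If bursts are rare, you'll keep most people.

4. Rerun both models, then compare with removing equally many random frames. If only targeted censoring kills the scalp effect, you've found the cause.

5. Use 24 motion parameters plus aCompCor, and report results with and without global signal regression, which helps particularly with breathing.

6. Require about five clean minutes each, report whether excluded participants score higher, and check sensitivity at 0.2 and 0.5 mm. Fix these choices before seeing the brain result.

If censoring costs too many people, try ICA-AROMA with despiking. If the control still fails, analyse a subset without large movements. Keep scalp and rim results separate, since rim ROIs can contain real cortical signal.

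A brain effect that holds its size while the scalp effect falls to near zero is credible. If both vanish, report the original association as probably motion. Show results with and without the components, since they can also absorb real hyperactivity variance.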